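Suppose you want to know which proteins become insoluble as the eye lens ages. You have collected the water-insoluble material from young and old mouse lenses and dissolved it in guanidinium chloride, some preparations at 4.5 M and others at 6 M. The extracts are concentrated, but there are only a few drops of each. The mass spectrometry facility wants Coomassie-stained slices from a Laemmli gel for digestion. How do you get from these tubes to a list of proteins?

Dilute all the extracts to about 3 M guanidinium, load them without cleanup, and plan one pause in the run. Your protein list depends on having lanes worth cutting. An ordinary run puts those at risk, because guanidinium drops SDS out of solution and interferes with stacking, while cleanup means more handling of scarce material.

So give the 4.5 M tubes half a volume of water and the 6 M tubes a full volume. Matching the salt helps adjacent lanes behave alike. Allow for those dilutions in your loads, add one part 5× Laemmli buffer to four of extract, boil, and load immediately.

Now set 80 volts and watch for two things: precipitate in the wells and blue dye within the stacking gel. Don't abandon the gel! Enough protein apparently moves in early while the solid stays behind. When you see both signs, turn off the power, flush the wells, and put in fresh running buffer. Then finish, stain, and cut.

The evidence here is narrow and recovery is unknown, so test known proteins with and without guanidinium first, and claim no absolute amounts without validation.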